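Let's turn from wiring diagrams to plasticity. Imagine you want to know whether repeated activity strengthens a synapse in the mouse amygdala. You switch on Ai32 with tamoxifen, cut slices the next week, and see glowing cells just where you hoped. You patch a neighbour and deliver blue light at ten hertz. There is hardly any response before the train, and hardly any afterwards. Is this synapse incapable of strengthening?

You can't tell, because you may never have activated it. A cell can glow long before it has enough opsin to fire. Give it at least three weeks after tamoxifen. That estimate comes from a single spinal line, so patch your glowing cells and check. Then, with the same lamp, count their spikes from rest at 0.1, two and ten hertz. Even with lifelong expression, some populations keep up at ten while others stumble at two, and we don't know why. Choose a train that your cells actually follow.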